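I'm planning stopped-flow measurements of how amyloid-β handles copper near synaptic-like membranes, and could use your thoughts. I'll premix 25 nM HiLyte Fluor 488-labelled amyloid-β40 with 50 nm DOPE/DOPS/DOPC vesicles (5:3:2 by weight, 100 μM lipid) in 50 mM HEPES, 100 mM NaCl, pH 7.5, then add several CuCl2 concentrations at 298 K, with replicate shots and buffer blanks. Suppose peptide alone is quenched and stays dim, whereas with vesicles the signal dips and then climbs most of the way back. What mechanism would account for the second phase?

I'll follow one peptide molecule. During premixing it is at only 25 nM, so it should stay largely monomeric. When copper arrives, its N-terminal site captures an ion quickly and the dye dims. That binding is reversible, though, and the surrounding vesicles offer roughly 15 μM of outward-facing phosphatidylserine, plus phosphatidylethanolamine. With several hundred times more sites, they can eventually win the copper.

Could my peptide instead have settled on a vesicle during the wait, so that it reports on membrane-bound copper? To produce most of the signal, a large fraction would have to bind. Monomeric amyloid-β40 is net negative at pH 7.5 and associates weakly with fluid anionic bilayers in salt, so I expect only a small bound fraction at 100 μM lipid, even with the label. Moreover, a dye sitting on a surface that accumulates copper should stay dim, whereas this one brightens.

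I therefore read the second phase as copper passing from amyloid-β to the lipid headgroups, chiefly phosphatidylserine, leaving unquenched peptide. The peptide captures copper first, but the membrane holds most of it at equilibrium, and the residual quenching reflects the peptide's remaining share. Varying the lipid concentration would help distinguish release and recapture from transfer through a transient ternary complex.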